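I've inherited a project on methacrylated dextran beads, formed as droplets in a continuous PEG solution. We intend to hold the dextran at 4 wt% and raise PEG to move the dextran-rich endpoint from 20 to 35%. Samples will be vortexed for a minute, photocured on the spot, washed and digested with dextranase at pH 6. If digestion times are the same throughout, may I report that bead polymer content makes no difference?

That claim requires polymer content to have varied, and my only evidence would be a prediction for mixtures left to equilibrate. Ours get no such pause. Stirring can push a system away from its final composition, and rapid solidification can keep it there.

If that applies, the beads could all reflect the same 4% dextran, with a much narrower spread than the endpoints imply. I would be reporting the irrelevance of a variable I had hardly changed.

I know that the reverse arrangement has this trouble. For PEG droplets vortexed in dextran and cured immediately, it is overall PEG that pellet polymer content follows, approximately linearly, and endpoints can predict differences that never materialize. The mixing probably blurs the distinction between phases. Swapping the droplet polymer takes me beyond that evidence, so I need a measurement.

My two extreme recipes already make the right test, having equal overall dextran on different tie-lines. I'll cure them with the same minimal delay, wash out free PEG, pack the swollen beads identically and determine polymer fraction by thermogravimetry. If the fractions follow the endpoints, the digestion comparison means something. If they coincide, I'll remake the series across at least a twofold range of overall dextran, verify that the pellets differ, and digest those.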